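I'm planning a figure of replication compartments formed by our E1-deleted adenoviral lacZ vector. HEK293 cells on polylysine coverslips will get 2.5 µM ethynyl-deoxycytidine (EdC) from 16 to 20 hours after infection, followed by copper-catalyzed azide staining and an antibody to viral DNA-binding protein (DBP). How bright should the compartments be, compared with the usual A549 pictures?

That comparison assumes that two cell lines will build the same artificial precursor into DNA equally well. They need not, probably because the enzymes that activate such precursors differ in what they accept. Brightness therefore reflects the host's metabolism as well as the amount of synthesis.

In your host, expect clear DBP compartments with a click signal near background, which could be mistaken for stalled replication. EdC fails to label adenoviral DNA usefully in HEK293 and HER911 cells even though the virus replicates, and no adjustment of the click reaction will recover it.

Pulse over the same hours with 50 µM 5-vinyl-2′-deoxyuridine (VdU). Fix, permeabilize and stain DBP in far-red. Then apply fresh 50 µM acridine orange–6-methyl-tetrazine in PBS for four hours at 37°C. You need this intercalating probe, since conventional tetrazine dyes fail. The signal should overlap DBP and exceed that of infected cells stained without VdU.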